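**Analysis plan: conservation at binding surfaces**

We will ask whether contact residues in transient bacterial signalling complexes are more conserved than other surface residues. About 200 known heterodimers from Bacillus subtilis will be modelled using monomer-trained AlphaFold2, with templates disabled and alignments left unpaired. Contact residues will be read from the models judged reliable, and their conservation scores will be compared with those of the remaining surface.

Reliability will be judged across different complexes, where interface energy distinguishes near-native from wrong poses better than pTM or interface pLDDT. Wrong poses would mislabel contact residues. We will therefore run FastRelax with backbone and side-chain coordinates constrained, then compute cross-interface binding energy with InterfaceAnalyzer (REF15). Because laboratories' findings differ, we will compare these scores and set a cutoff on 25 similar solved complexes. Unless a simpler score clearly performs as well, only models passing the energy cutoff will enter the conservation analysis.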